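Evidence that a process has begun overstates its success whenever a later requirement can fail unseen.

In pooled editing of essential bacterial genes, harmful variants may still be detectable after recovery and vanish only with further growth, probably because surplus enzyme cushions them. Early sequencing makes genes look too tolerant, and by different amounts.

In long-stored algae, the fluorescence ratio used as a health check can remain respectable after photosynthetic electron transport has become undetectable. The ratio reports the potential of whatever still fluoresces, without making it perform sustained work.

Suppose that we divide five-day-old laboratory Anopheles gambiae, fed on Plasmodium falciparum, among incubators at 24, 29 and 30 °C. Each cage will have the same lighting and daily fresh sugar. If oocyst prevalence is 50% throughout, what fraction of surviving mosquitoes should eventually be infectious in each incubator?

Oocysts correspond to the early reads and the fluorescence ratio, while gland sporozoites are the outcome. As with the genes, the overstatement is uneven, so answering 50% throughout would erase a real difference between groups. Unlike harmful variants, though, failed infections need not be watched until they disappear: we examine a different organ.

Heat continues to destroy this parasite's prospects after oocysts form. Conversion to gland infection is almost complete at moderate temperatures, declines sharply beyond 28 °C, and is about 14% at 30 °C, on sparse evidence. Expect nearly 50% infectious at 24 °C, about 7% at 30 °C, and something between at 29 °C. To obtain our own values:

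1. Measure oocyst prevalence in each incubator.
2. Dissect glands from 10–60 mosquitoes daily, favouring larger samples in the heat.
3. Continue until prevalence plateaus. A low value that is still climbing indicates delay.
4. Divide each plateau by oocyst prevalence, and record conversion, with its uncertainty, separately from establishment and development time.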